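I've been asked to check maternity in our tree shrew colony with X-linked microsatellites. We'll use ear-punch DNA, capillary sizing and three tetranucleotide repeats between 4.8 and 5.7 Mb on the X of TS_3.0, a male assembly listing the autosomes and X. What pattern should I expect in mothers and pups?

My prediction would rest entirely on a chromosome label, and the sequenced animal had one more kind of chromosome than the assembly lists. Reads from an unlisted chromosome still get assembled, and the pieces can be joined to something else. Megabases of Y can end up labelled X.

In TS_3.0, X at about 4.54–6.14 Mb has male-only coverage, and all three markers lie inside it. So I expect blank mothers and daughters, and sons matching their fathers, unless the primers also catch a similar X copy. I could end up rejecting true mothers.

I'll choose markers by measured linkage instead. That means DNA reads from about three animals per sex, each normalised to autosomal depth and plotted in windows. Where female depth is below about 30% of male depth, I'll call candidate Y and confirm by male-specific PCR. Real Y can miss that cutoff, so replacements must come from windows with roughly double depth in females.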